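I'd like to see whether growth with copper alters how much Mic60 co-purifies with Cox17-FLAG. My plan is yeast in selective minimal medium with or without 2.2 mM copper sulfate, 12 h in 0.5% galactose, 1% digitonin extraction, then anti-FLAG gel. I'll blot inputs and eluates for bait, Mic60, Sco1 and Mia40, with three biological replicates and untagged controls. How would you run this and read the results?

My first question is what else differs in the copper culture. In minimal medium, 2.2 mM is a substantial dose, and tolerance depends on the strain. Severe stress could reduce galactose induction or Mic60 abundance. However, a loss large enough to explain, say, a twofold change should show in the planned inputs and in culture growth, so I wouldn't assume it spoils the comparison.

I also wonder whether dividing by bait cancels expression differences. It may not, because excess Cox17 can remain cytosolic while Mic60 binding is saturated. Halving the bait could then double the ratio without any extra complex. That matters mainly if bait levels shift, which the blots will reveal.

I'd run it as planned, recording growth, washing off the copper medium and extracting equal amounts of material in parallel. I'd quantify eluted Mic60 against both recovered bait and input Mic60. With comparable inputs and clean untagged controls, a consistent shift means that growth with copper alters co-purification, although it wouldn't prove direct copper-dependent binding. Steady Sco1 and Mia40 recovery would suggest selectivity, while parallel shifts would suggest a general change in Cox17's state or location. If growth or inputs fell markedly, I'd repeat with less copper.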